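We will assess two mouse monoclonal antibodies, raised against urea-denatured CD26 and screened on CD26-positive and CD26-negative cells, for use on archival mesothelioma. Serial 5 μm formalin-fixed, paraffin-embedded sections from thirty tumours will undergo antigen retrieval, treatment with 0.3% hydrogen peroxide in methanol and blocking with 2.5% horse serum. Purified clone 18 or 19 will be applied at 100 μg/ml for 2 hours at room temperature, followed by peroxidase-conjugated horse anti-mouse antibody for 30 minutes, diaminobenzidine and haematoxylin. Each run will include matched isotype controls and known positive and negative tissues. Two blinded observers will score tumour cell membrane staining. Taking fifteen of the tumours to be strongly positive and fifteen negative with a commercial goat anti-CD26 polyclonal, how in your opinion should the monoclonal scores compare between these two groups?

Antibodies raised against urea-denatured CD26 are likely to recognise linear epitopes, which often remain accessible after fixation and retrieval. The clones were also screened for discrimination between positive and negative cells, so they should detect the same protein as the polyclonal.

The concentration of 100 μg/ml is high for immunohistochemistry, raising the question of non-specific sticking. To erase the difference between groups, however, that would have to produce convincing membrane staining in negative tumours. Excess antibody usually gives diffuse cytoplasmic or stromal colour in both groups, which the observers are not scoring. Serum blocking limits it, and the matched isotype and known negative tissues would reveal it in each run. It is therefore unlikely to change the comparison.

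Individual intensities may vary because each clone depends on one epitope, and lymphocytes or endothelium may legitimately stain within negative tumours. Both monoclonals should give clearly higher tumour membrane scores in the fifteen polyclonal-positive cases, with little or no membrane staining in the fifteen negatives.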